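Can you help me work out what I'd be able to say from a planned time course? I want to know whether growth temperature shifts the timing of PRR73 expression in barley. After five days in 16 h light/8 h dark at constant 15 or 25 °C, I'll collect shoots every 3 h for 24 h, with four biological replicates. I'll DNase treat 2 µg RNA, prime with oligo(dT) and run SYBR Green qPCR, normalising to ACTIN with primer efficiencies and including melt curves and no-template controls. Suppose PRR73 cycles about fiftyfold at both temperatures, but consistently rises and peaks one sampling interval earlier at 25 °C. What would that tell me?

Let's follow a shoot through the procedure and ask what could move a curve sideways. Harvesting, extraction and tube surfaces can lose RNA, but losses shared with ACTIN cancel. DNase can leave some genomic DNA, which no-template wells won't reveal, but that would raise the trough and flatten the rhythm. With a fiftyfold swing it must be small, and it wouldn't advance the peak. SYBR Green reports any double-stranded product, and we have melt curves and blanks to check that.

Oligo(dT) selects polyadenylated RNA, and our primers see only the splice forms containing their sites. Temperature can affect clock gene splicing, but a constant difference in recovery would change the curve's height. To change its timing, the bias would have to be large and vary through the day, which we have no particular reason to expect.

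Then we divide by ACTIN, which might itself respond to temperature or time. A steady temperature offset again only rescales the curve. A daily wobble of, say, twofold could swap two nearly equal points at the peak, but we also have an earlier rise. If the fiftyfold climb takes roughly six to nine hours, a three-hour shift means about a four- to sevenfold difference along that slope. ACTIN would need a temperature-specific swing of that size at just the right hours. That is unlikely, and it would show in its raw Cts from equal RNA inputs.

So we could say that PRR73 is strongly rhythmic at both temperatures, and that its expression rises and peaks earlier at 25 °C than at 15 °C under 16 h days. We'd put the advance at about three hours, noting that this is one sampling interval and the true shift could be somewhat smaller or larger. This describes timing under a light–dark cycle, and showing a faster free-running clock would take a constant-light experiment.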